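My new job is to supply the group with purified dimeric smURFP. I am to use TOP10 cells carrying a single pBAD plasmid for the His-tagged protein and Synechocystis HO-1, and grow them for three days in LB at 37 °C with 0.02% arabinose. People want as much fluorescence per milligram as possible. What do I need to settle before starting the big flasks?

My instinct is to maximize milligrams, but only chains carrying biliverdin will glow, and HO-1 doesn't guarantee that they get it. This much arabinose can leave about four fifths empty, whereas 0.002% can leave only about a tenth empty. That's a large gain on slender evidence, so I want to see it myself.

I'll purify a small culture at each dose and compare A642/A280 for relative loading. I'll measure yield too, since I expect to lose some and can't predict how much. If anyone needs a true percentage, that takes intact-protein LC-MS.

What if they need practically every site occupied? Then I'll shake the weakly induced protein at 40 µM with 400 µM biliverdin in PBS plus 10% fetal bovine serum, for 24 hours at 37 °C, and clear the free pigment by repurifying on nickel. I can't assume that would save a strongly induced batch.

The big flasks can wait. If the ratio rises and the yield is tolerable, they get 0.002%.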